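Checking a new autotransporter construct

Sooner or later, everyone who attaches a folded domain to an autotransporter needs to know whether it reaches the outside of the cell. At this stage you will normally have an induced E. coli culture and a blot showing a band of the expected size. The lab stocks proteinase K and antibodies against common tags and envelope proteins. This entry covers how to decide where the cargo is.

1. Divide one induced culture in two. Give one portion 100 µg/ml proteinase K and the other buffer for 30 minutes at 37 °C, then add PMSF. Pairing keeps expression identical.
2. Probe both for the fusion, OmpA and SurA. SurA matters most, because this soluble periplasmic protein reveals protease entry that OmpA can miss. Stressed cells may keep nearly all their OmpA yet lose close to half their SurA. Empty-vector cells are no substitute, as they lack the stress.
3. Express each treated band as a fraction of its mock band. Accept exposure only when the fusion fraction is clearly below the SurA fraction, since leakage alone can explain matching losses.
4. If little SurA survives, induce more gently or digest for 60 minutes on ice. Heavy internal digestion makes percentages unreliable.
5. Verify by antibody staining of unpermeabilized cells with displayed and periplasmic controls, which gives independent evidence. A negative stain alone may mean a hidden epitope.
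6. Look at the cells under phase contrast, because elongation can betray stress despite normal growth curves.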